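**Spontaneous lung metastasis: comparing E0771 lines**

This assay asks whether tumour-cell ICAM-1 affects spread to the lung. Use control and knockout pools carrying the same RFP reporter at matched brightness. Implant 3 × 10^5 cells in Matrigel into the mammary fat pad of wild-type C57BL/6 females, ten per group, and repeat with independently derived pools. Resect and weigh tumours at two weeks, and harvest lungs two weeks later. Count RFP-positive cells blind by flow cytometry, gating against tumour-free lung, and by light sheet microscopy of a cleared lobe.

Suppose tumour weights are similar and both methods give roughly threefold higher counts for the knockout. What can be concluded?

Your four-week schedule leaves time for immunity to RFP, since T cell responses develop in roughly one to two weeks. However, both lines carry the same reporter at matched brightness, so antigen load and any fitness cost should be similar. To produce a threefold gap over two weeks, the reporter would need to shift net growth by roughly 8% a day in one line only. Similar primary weights and agreement between independent pools make that unlikely. ICAM-1 loss might help cells escape RFP-specific T cells, but that would still be an ICAM-1 effect, whose size could differ in unlabelled tumours.

Sparse counts could also mislead, because E0771 metastasises modestly and a lung contains roughly tens of millions of cells. Autofluorescent events or macrophages containing RFP debris could rival a small signal. Yet a shared background would shrink the ratio, and your tumour-free gate and matching result in undigested tissue argue against a counting or recovery artefact.

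You can conclude that losing tumour-cell ICAM-1 raises spontaneous lung metastatic burden about threefold in this immunocompetent, RFP-labelled model, without a detectable change in primary growth. The counts do not identify the step affected, since threefold could mean three times as many seeds or only about 1.6 extra doublings per deposit. Comparing the number and size of foci in your light sheet images will help separate seeding and survival from outgrowth.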